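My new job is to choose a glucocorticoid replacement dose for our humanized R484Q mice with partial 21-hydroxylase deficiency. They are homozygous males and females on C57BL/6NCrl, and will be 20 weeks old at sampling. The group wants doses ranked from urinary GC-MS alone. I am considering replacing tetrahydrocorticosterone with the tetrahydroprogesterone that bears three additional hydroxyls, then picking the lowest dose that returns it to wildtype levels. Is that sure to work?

No. That metabolite separates untreated mutants from wildtypes in both sexes, but its response to treatment has not been established. I cannot yet equate a normal level with an adequate dose.

Switching is still sensible. Tetrahydrocorticosterone can be undetectable in healthy males, so staying with it could leave me with no male deficit to correct and no normal level to aim for.

What I need is an independent check on the new readout. I will include vehicle-treated mutants and wildtypes of each sex alongside the dose groups, collect 24-hour urine in metabolic cages, keep it at −80 °C and normalize the GC-MS results to daily output. After each collection, I will take blood at a consistent time. Plasma progesterone distinguishes these genotypes in both sexes at 20 weeks, so I can ask whether the urinary peak follows it across doses. Even agreement would not turn that peak into a measure of glucocorticoid output.

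I will tell the group that this dose decision needs plasma measurements, and keep the urinary ranking exploratory until it holds up in new animals.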